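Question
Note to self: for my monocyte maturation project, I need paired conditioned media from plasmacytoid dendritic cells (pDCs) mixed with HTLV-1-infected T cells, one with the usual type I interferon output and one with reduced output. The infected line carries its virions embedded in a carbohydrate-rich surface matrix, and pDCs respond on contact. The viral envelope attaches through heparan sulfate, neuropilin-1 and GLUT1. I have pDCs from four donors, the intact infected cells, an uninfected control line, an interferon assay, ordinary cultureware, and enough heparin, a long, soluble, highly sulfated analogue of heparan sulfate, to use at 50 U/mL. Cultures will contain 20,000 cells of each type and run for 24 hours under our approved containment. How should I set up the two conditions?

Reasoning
The tempting pair is coculture with and without heparin. At roughly 180 units per milligram, 50 U/mL is about 0.3 mg/mL, or 20 µM. A 200 µL well would hold tens of billions of chains per cell, so depletion is implausible. The question is whether competition at that step reduces sensing.

Soluble heparin can intercept a free virion, but these virions are clustered in a matrix pressed against the pDC. Many attachments act together, cell adhesion holds the partners in place, and GLUT1 is not directly blocked. Over 24 hours, even slowed transfer could deliver enough RNA to trigger a full response. Heparin might strip some matrix, but the released material would stay in the well, and long chains could also bridge viral material to cells. Interferon could therefore remain unchanged or even rise.

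Even successful inhibition would leave a problem downstream. Medium diluted fourfold would still expose monocytes to about 12 U/mL of heparin, which binds chemokines and can affect the cells directly. Adding it to the control after harvest would balance that exposure, but would not make the inhibition dependable.

The stated dependence on contact offers a firmer handle. Forty thousand cells settling in a round well will touch within hours, whereas cells in separate wells cannot. Free virus in pooled medium is unlikely to undo the separation, because the pDCs will have been removed. Separation will probably lower other contact-induced cytokines too, so the pair will compare high and low pDC activation without isolating interferon as the cause.

For each donor, the usual-output condition should contain 20,000 pDCs and 20,000 infected cells together in 200 µL in a round-bottom well. The reduced-output condition should contain the same numbers in separate wells of 100 µL each, with their cell-free supernatants pooled at 24 hours. This matches total cells, volume and time. Interferon should be measured in each pair before monocyte use, with the uninfected coculture defining background. Separation is very likely to give a large reduction, probably close to that background, and the heparin should be left out.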